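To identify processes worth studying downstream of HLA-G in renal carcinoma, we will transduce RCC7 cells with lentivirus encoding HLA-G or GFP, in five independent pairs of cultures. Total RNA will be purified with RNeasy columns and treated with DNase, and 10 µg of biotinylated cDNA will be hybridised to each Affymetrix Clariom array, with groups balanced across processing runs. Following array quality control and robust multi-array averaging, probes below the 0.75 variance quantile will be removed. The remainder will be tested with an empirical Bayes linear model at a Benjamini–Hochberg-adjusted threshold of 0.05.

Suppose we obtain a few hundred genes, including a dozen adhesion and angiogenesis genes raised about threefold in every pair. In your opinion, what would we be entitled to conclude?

My first question is whether the arrays could manufacture this pattern. Probe affinity affects both groups alike, processing runs are balanced, and robust multi-array averaging tends to compress fold changes. Normalisation can mislead when much of the transcriptome shifts in one direction, but a few hundred changed genes don't suggest that. An artefact would have to raise the same dozen genes threefold in five independent pairs, which I find very unlikely.

I pause longer over the variance filter. Removing low-variance probes before empirical Bayes testing distorts the variance distribution from which the model borrows, so the nominal 5% false discovery rate may be inexact. That could move borderline genes on or off the list, but hardly consistent threefold changes. Rerunning with an intensity filter would tidy this up.

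I also wonder about transduction itself. Both arms receive lentivirus, so the shared response largely cancels, and independent cultures make a chance integration effect implausible. GFP is not perfectly inert, but I have no particular reason to expect it to suppress these genes threefold.

I would conclude that expressing HLA-G in RCC7 cells, relative to GFP, reproducibly changes transcript levels, including those of adhesion and angiogenesis genes, and that both processes are reasonable ones to study next. Calling them over-represented would need an enrichment test against the genes actually analysed. Whether regulation is direct, whether the cells adhere differently or promote vessel growth, and whether this holds in tumours remain questions for that follow-up.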